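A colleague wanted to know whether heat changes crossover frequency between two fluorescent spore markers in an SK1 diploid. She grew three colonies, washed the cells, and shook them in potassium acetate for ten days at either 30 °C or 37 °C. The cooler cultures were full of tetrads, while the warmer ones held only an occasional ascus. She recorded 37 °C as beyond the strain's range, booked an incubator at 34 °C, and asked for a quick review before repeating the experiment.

She should try 37 °C on agar before giving it up. The upper limit for sporulation depends on the culture method, and at this temperature SK1 can barely sporulate in liquid even though most cells form asci on plates. Moving to 34 °C would weaken the treatment she wants to study.

For the repeat, she should grow each colony overnight in 5 mL YPD at 30 °C, pellet gently, and resuspend in 450 µL sterile water. Each plate of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar receives 150 µL and stays at its assigned temperature for ten days. The 30 °C controls need plates too, or method and temperature will be confounded.

She can then scrape a quarter of each lawn into 1 mL water and count at least 200 cells twice, listing four-spored asci separately. Crossovers should be scored within three days, in tetrads where both markers segregate 2:2, since lost fluorescence can resemble recombination. For now, her notebook entry should say only that sporulation was poor in liquid.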